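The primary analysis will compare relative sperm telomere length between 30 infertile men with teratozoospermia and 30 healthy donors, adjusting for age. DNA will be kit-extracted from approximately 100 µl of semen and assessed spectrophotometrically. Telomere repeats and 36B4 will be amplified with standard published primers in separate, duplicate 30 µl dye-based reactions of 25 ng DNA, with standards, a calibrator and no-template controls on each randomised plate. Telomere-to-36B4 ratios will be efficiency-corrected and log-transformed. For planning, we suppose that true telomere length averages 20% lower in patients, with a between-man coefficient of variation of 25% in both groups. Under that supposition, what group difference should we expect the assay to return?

Let's count what goes into a well. At about 3.3 pg per haploid genome, 25 ng gives us roughly 7,500 copies of 36B4. With 46 chromosome ends of around 10 kb each, we also have tens of millions of amplicon-sized telomere stretches. Primers number in the trillions, so neither reaction should run short before threshold, and a 20% reduction is only about a third of a cycle along the standard curve.

Could primer dimers or stray DNA add signal? The dye would report them, but we'd expect telomeres to cross threshold roughly in the low to middle teens and 36B4 in the low to middle twenties. Background equal to 10% of the donor signal would only shrink our difference to about 18%, and it would have to appear within roughly three cycles of the samples. Dimers usually appear much later, and ten cycles later means about 0.1%. Our no-template controls would reveal anything large enough to matter.

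Are we measuring sperm DNA? At roughly 20 to 50 million sperm per ml, 100 µl holds about 7 to 16 µg, far more than we need. Leukocytes at a few hundred thousand per ml would contribute a few percent of that. Even an extra 5% of patient DNA with telomeres half as long would move the result only about two percentage points. This assumes the usual reducing lysis for sperm, which opens their cross-linked chromatin. Marked leukocytospermia could matter in individual men, but teratozoospermia alone doesn't imply it.

We should therefore expect the assay to return a ratio about 20% lower in patients, a patient-to-donor ratio near 0.80 or a natural-log difference of −0.22. Adding roughly 10% assay variation to the 25% between men gives a standard error near 0.07. A typical 95% interval would run from about 8% to 30% lower, with power approaching 90% if the groups' ages overlap well.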